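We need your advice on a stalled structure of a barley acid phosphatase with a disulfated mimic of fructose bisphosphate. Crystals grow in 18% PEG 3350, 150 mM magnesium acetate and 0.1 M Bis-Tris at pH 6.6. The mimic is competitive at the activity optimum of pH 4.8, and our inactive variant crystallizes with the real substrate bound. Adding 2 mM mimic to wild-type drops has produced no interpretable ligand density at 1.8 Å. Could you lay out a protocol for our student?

The priority is to find the pH at which the mimic binds best and keep the crystal there until it is frozen. Such compounds can be roughly a hundredfold weaker just 2.5 units away, and neither your activity optimum nor the substrate complex tells you where to work.

1. Determine IC50 at pH 6.6, 5.7, 4.8, 4.0 and 3.0, wherever activity is measurable. Use the same substrate concentration, [S], throughout, and obtain Km at each pH.

2. Convert each value with Ki = IC50/(1 + [S]/Km). Estimate occupancy at ligand concentration [L] as [L]/([L] + Ki). Regard this as a best case, since the lattice and competing ions can weaken binding.

3. Leave crystal growth unchanged. Test spare crystals to find the most inhibitory pH they withstand.

4. Prepare a fresh soak at that pH, buffered strongly enough to resist both carryover and the ligand, with the mimic near its solubility limit. If pH 3.0 wins, start with 0.6 M glycine, 20% PEG 3350 and 20% glycerol. Leave out magnesium acetate if the crystals allow it, and check the pH after adding the mimic. Soak for 10–25 minutes at 16 °C.

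5. Cryoprotect by raising PEG to 22% and glycerol to 30%. Hold pH, buffer and mimic concentration constant, because returning to mother liquor could release the ligand. If diffraction deteriorates, soak more briefly or lower the pH in stages.

6. Inspect an omit map for the sugar and both sulfates, and orient the molecule by an asymmetric feature. An isolated tetrahedral blob is probably free sulfate or phosphate. If the pocket is empty, reconsider pH before longer soaks or cocrystallization.

The recipe has little testing behind it, and removing salt may account for some of any improvement. Assaying with and without magnesium acetate will help you separate those effects.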